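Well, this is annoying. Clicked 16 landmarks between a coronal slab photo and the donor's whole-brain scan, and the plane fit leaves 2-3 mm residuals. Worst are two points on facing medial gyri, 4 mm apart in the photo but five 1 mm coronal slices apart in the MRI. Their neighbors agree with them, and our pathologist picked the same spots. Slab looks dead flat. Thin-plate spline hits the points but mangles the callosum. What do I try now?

Fit each hemisphere separately. Assuming those gyri face each other across the interhemispheric fissure, the hemispheres probably shifted about 5 mm relative to each other between scanning and cutting. A flat cut then corresponds to two MRI planes, and the spline mangles the callosum trying to join them. Keep those two landmarks.

1. Plot the signed out-of-plane residuals on the photo. An abrupt sign change at the fissure supports this explanation.

2. Split the photo, 3D MRI mask and landmarks into left and right, leaving callosal points out. Add points if needed to get eight or so per side, spread medially, laterally, dorsally and ventrally.

3. Fit a plane to each side, with a shared scale. Check by leaving out one landmark at a time, aiming for errors around 1 mm.

4. Try an adjacent slab, which should show a similar offset.

5. If one side still has smoothly varying residuals, add a gentle quadratic surface or regularized spline within that hemisphere only. Fit in-plane and through-plane displacements together, allowing roughly 7 mm in depth, since in-plane warping cannot fix a wrong level.

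Map cortical samples using their own side's transform. For the callosum or any block spanning the midline, blend the two transforms across a narrow band to avoid a seam. Adjust its width so the callosal points you left out align and the mapping does not fold. Failing that, fit the callosum locally from nearby landmarks. Either way, record the extra uncertainty.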